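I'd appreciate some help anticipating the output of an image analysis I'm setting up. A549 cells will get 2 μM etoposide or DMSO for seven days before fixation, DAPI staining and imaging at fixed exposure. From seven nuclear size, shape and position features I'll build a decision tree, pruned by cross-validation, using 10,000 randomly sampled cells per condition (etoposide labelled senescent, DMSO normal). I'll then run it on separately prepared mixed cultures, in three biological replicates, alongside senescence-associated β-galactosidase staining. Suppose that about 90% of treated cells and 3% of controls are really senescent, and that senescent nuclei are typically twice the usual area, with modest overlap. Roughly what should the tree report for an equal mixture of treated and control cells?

Your mixture's true senescent fraction is the average of 90% and 3%, or 46.5%, so the question is how far the tree strays from that.

Labelling by treatment puts about 1,000 non-senescent cells in your senescent class and 300 senescent cells in your normal class. However, each leaf takes a majority vote. Senescent-looking nuclei will come from the treated sample by roughly 30 to 1, and normal-looking ones from controls by roughly 10 to 1. Mislabelling would have to be far heavier to flip those votes, and pruning removes branches that chase the exceptions. It will mainly lower the apparent accuracy against treatment labels.

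Overlap in size will cause some real errors, but these largely cancel in a balanced mixture. With sensitivity and specificity both at a rough 90%, you would get about 42 percentage points from true positives and 5 from false positives.

Expect the tree to report about 45–50% senescent, broadly matching β-galactosidase. That assumes the populations are still equal at fixation, so fix soon after they attach, before the controls multiply.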